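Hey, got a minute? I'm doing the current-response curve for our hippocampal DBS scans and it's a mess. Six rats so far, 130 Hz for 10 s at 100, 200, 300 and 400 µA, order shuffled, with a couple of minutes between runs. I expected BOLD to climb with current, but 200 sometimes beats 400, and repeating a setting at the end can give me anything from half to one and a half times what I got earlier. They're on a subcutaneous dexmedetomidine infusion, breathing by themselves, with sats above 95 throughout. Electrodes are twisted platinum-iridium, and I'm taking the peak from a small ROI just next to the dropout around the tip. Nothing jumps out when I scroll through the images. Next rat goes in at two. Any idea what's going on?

My bet is afterdischarges. Ten seconds at 130 Hz readily provokes hippocampal seizures under dexmedetomidine, often without movement. Responses can then stay depressed for many minutes, and later ones may be larger, so each run depends on what came before.

Before two, plot your raw time courses in acquisition order. Look for responses that outlast the train by tens of seconds or spread widely, followed by weak runs. Mark each rat's first prolonged response, if any, and build the curve from the runs before it. Analyse the rest separately, since dropping that one run won't remove the carryover.

For the next rat:

- Cut trains to 1 or 2 s and ascend from about 50 µA, repeating a low reference current to check recovery.
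- Record from the electrode immediately after each train, on the bench if necessary. If rhythmic spiking persists, wait 10 to 15 minutes, stay below that current and flag the later runs.
- Use the mean over a fixed window in a larger ROI clear of the dropout. Peaks beside the tip are noisy, so try this on your existing six too.

If there are no discharges and the reference drifts steadily, suspect sedation or CO2, which good sats won't exclude. Standardise the time from bolus and log breathing. If it jumps, check impedance and whether the stimulator hits its voltage limit at 400 µA.

If you can't record today, use short, ascending trains five minutes apart and stop escalating at the first prolonged response.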